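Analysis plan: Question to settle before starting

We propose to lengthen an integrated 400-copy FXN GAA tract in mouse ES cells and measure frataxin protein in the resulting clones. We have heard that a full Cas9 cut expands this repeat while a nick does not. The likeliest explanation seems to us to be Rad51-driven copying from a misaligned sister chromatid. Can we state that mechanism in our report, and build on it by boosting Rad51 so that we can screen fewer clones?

We will present that mechanism only as a hypothesis, and we will not shrink the screen on its strength. Break-induced expansion depends at least partly on Rad51 at C9orf72, but that dependence is not established for FXN. Out-of-register copying from the sister chromatid is possible but unproven.

What we can build on is the outcome. In mouse ES cells, one wild-type Cas9 cut beside this tract adds roughly 100–240 repeats in a few percent of clones, while about nine in ten keep their length. D10A nicking gives no detectable expansions. Because results differ between labs, we will check the yield in our cells before production.

1. We will compare mock, wild-type Cas9 and D10A treatments. Both enzymes will use the same guide, targeting a site 13 bp downstream.
2. Each enzyme reaction will contain 122 pmol of protein precomplexed with 230 pmol of guide RNA, electroporated into two million cells.
3. Cells will pass from feeders to gelatin on day two. On day ten, we will pick about 96 colonies per treatment.
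4. We will amplify across the repeat beside parental DNA and classify clones as unchanged, shorter, longer or unscorable. Reactions without a product will be unscorable.
5. An expansion will count only after long-read confirmation. We will report confirmed expansions divided by scorable clones for each treatment, along with the size of each gain.
6. We will sequence the flanks and record indels, which could affect frataxin independently of length.
7. If no expansion appears, we will extend to about 300 cut clones before abandoning the guide. At a true rate of 2%, a set of 96 would contain none about one time in seven.

An empty nickase arm will be reported as no expansion detected with this guide. We will make the clones with wild-type Cas9, leave Rad51 unaltered, and keep the full screen.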